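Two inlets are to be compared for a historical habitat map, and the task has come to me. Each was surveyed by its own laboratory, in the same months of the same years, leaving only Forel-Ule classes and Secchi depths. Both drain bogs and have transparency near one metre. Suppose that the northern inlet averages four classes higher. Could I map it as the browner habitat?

Wet years against dry years would be the usual objection, but the surveys ran together. What bothers me is that each place comes with its own undescribed equipment. If one instrument tops out sooner than another, identical subjects get different scores, all of them legal.

Should the southern laboratory's comparator have ended early, its inlet would look too green, and my habitat boundary would merely separate two equipment cupboards.

The scale is assembled from Forel's classes 1-11 and Ule's 12-21, and an old survey may have used Forel's alone without comment. I can only suspect that here, so I'll count readings of 12 or more by laboratory and year, among samples with Secchi depths within about 2 m. Green blooms can also be turbid, so I need full-scale readings from each inlet to tell me how many to expect. Periods with almost none, against many expected, are probably capped and come out whole. I'll compare only years that pass for both inlets, or else map transparency.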